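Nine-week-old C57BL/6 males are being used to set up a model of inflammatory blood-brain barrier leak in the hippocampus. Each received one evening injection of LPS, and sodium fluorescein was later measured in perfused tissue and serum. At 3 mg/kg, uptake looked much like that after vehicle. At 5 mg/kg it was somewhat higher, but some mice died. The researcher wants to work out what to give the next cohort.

A usable measurement requires both leak and survival. If dependable leak begins at dose L and deaths begin at D, one injection must satisfy L ≤ dose < D. When L reaches or exceeds D, no intermediate dose works, so another variable must change.

Change the number of injections. Give 2 mg/kg intraperitoneally one hour after lights-off on two consecutive days, and measure 24 hours after the second. Expect consistent leak with deaths rare. This last step is empirical, and findings elsewhere are mixed, so check both outcomes in a small vehicle-controlled cohort.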